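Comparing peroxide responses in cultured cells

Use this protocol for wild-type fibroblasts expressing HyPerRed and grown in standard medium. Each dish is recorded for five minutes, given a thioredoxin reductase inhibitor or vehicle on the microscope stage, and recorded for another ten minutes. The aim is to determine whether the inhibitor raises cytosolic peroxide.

Redox sensors can go dark when antioxidant metabolism is impaired for days or weeks. These cells are inhibited for only ten minutes, so the standard analysis applies.

1. Subtract background from each trace, because it distorts fold changes.

2. Divide by each cell's mean pretreatment signal, because expression varies between cells.

3. Compare inhibitor with vehicle using dishes as replicates, because cells within a dish share their treatment.

4. Run the usual pH control, because pH also affects HyPerRed. If pH is steady, read a larger rise as more peroxide.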